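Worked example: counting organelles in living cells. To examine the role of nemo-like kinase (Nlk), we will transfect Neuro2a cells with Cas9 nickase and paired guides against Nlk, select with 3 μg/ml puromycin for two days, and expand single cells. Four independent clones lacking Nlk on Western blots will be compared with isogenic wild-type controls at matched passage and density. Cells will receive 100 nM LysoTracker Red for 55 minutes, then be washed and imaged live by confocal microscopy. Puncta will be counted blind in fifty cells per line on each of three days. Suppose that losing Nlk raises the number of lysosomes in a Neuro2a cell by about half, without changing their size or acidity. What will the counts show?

Editing and cloning could each change lysosome number independently of Nlk. However, paired nickases make off-target mutations uncommon, and a clonal quirk would have to shift four independent lines in the same direction by tens of percent to mimic or erase the effect. Scatter between clones is much more likely. Puromycin stresses cells, but two days of selection are followed by weeks of expansion, which should remove any acute lysosomal response.

LysoTracker is a weak base that can raise lysosomal pH during long incubations, and some dye escapes after washing. At 100 nM for 55 minutes, these effects should be modest. Because lysosome size and acidity are unchanged, each organelle should load and lose dye similarly in both genotypes, preserving the ratio.

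The dye also labels late endosomes, and crowded puncta can merge. Either could reduce the apparent difference somewhat, but erasing it would require severe crowding or mostly non-lysosomal staining, neither of which is suggested here.

The counts should therefore show roughly 1.5 times as many puncta per cell in the knockout clones, perhaps slightly less, with similar size and brightness. A control mean of 40, for example, would become about 60.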